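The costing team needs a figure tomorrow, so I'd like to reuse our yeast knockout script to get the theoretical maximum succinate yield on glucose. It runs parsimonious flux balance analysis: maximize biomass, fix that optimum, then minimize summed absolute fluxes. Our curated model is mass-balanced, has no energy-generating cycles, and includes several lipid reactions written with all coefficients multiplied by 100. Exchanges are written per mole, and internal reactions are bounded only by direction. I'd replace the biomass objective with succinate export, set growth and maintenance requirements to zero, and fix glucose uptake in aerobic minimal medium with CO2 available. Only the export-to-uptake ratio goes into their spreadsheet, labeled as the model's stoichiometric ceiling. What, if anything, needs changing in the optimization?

The lipid reactions are the first thing to consider, because parsimonious analysis is sensitive to how reactions are scaled. Multiplying all of a reaction's coefficients by 100 lets it carry the same material at one hundredth of the flux, making it look cheap in the summed-flux step. That can change which internal route is chosen. However, that step runs only after succinate export has been maximized and fixed, so it cannot change your number. Nor can scaling alter the first optimum, since reactions bounded only by direction can rescale their fluxes freely. Your exchanges are per mole, so no factor of 100 enters the ratio.

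Next is whether the model could make succinate from something unaccounted for. Mass balance excludes creating matter, the absence of energy-generating cycles excludes free ATP, and minimal medium leaves glucose as the organic feedstock. CO2 adds carbon but no electrons. Glucose supplies 24 available electrons and succinic acid needs 14, which limits the yield to about 1.71 mol/mol, or 1.12 g/g. Your network may give less because of its ATP, redox and transport constraints, but a result above 1.5 mol/mol would simply reflect net CO2 fixation.

Allowing oxygen doesn't depress the maximum, because the solver need only respire as much as benefits succinate export. Zero growth and maintenance would be optimistic for a real fermentation, but they are the right assumptions for a stoichiometric ceiling, which is how you are labeling it. There may also be many equally optimal flux patterns, but with glucose uptake fixed, all share the same export-to-uptake ratio.

Nothing needs changing beyond the substitutions you describe. Run the script that way and send the ratio, in moles of succinate per mole of glucose, as the model's stoichiometric ceiling.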